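A bead that traces a blob instead of a circle is easily read as having no working motor beneath it. In assays of rotary enzymes, many such beads are really turning. Selecting circles alone shrinks the sample and can favor slow motors, a bias that collecting more circles does nothing to cure.

Similarly, a listener whose scalp recording shows no response at a pulsing tone's main frequency may be labeled a nonresponder. For uncertain reasons, some healthy people respond detectably only at a side frequency. The mechanisms differ, but both criteria recognize just the textbook form of a positive.

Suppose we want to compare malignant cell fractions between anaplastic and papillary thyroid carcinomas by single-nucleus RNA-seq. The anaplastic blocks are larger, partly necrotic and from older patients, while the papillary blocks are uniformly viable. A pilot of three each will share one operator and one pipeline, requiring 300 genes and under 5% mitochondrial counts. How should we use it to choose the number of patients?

A power calculation inherits whatever selection produced its inputs. The 5% criterion recognizes the textbook nucleus, while nuclei from dying tissue correspond to the blobs and the side-frequency listeners. Here they are concentrated in one arm, so an identical filter treats the groups unequally. The anaplastic malignant fraction may read low, and its variance may partly reflect how much necrosis each block contains. More patients would only sharpen a biased estimate.

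Mitochondria-rich profiles in anaplastic carcinoma can arise from cell death before surgery and contain much of the cancer itself, so a strict cutoff may remove over half a sample. Process both arms with a ceiling near 50%, and list each sample's losses at 5%, 10% and 20%. Subcluster the high group, assigning identities from markers and inferred copy number. Check that RNA integrity is at least 7, and test adjacent sections for cleaved caspase-3. After retaining supported populations and removing unidentifiable, low-complexity clusters, estimate the difference and variance, and calculate patient numbers from those.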